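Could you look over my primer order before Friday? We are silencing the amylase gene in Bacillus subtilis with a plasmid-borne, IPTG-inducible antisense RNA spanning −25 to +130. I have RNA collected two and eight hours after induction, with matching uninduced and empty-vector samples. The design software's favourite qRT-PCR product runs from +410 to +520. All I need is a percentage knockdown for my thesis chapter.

Keep that pair as a secondary assay. Used alone, it could miss good knockdown, because RNA beyond the antisense binding site may persist after the site itself is cut.

1. Most importantly, order a primary pair spanning the +130 boundary, with the forward primer near +20 and the reverse near +200. It needs continuous message through most of the bound region. Unlike a fully internal pair, it cannot exponentially amplify your antisense or plasmid.
2. Run both pairs on random-primed cDNA made after DNase treatment. Include both times, as silencing may weaken.
3. Compute percentage knockdown as 100 × (1 − 2^(−ΔΔCt)), where ΔΔCt is induced minus uninduced for the target-minus-reference Ct. Do not average the amplicons.
4. Verify that the primary pair is negative on clean plasmid and unaffected by IPTG in the empty-vector samples.
5. Reverse-transcribe an equal blend of induced and uninduced RNA. A signal below their linear average suggests interference is inflating the knockdown.

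Not every lab sees a position effect, and the evidence is slim, so compare the two pairs to learn whether your gene shows one.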